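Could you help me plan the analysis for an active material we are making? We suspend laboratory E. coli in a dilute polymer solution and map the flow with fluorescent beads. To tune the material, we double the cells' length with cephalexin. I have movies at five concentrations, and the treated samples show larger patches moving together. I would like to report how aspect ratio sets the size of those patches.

Patches of correlated velocity arise when swimmers drive a shared flow, but they can also arise when cells are stuck together. Cephalexin elongation can sharply increase aggregation mediated by Antigen 43, even if lone cells look normal.

Start by imaging the bacteria themselves in both preparations, at your greatest concentration and latest time point. Include polymer-free samples, because polymers can also cause aggregation. If Antigen 43 is responsible, remake the short and long suspensions with a Δflu strain. Check that, without drug, it reproduces the parent's collective motion and chemotaxis. Check also that, once elongated, it swims normally and stays dispersed in your solution.

Then compare equal volume fractions at several depths. Calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with ṽ the Fourier-transformed velocity and A the field area. Its peak q* in dense samples gives vortex size π/q*.

In ordinary buffer, expect that size to follow depth, bottoming out near 20 µm, and expect longer cells to show equal or weaker collective motion. Whether this carries over to your polymer is uncertain, so run both media.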